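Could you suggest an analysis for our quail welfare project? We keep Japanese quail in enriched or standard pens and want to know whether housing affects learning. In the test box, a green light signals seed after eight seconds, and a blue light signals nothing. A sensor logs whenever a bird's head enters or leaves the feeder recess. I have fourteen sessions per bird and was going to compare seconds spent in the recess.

Seconds alone could undersell a bird that bobs in and out or merely arrives promptly. Rats given identical training divide their learning among duration, visits and speed, and the best indicator changes across cohorts and stages. Your quail may do likewise.

Start by giving each bird a table with one row per trial, covering both colors and all sessions. Enter visit count, percentage time inside and eight seconds minus arrival latency. Use zeros when there was no feeder activity, and decide now how to score latency when the head is already inside.

Next, z-score each whole column and run a separate principal component analysis for each bird, leaving out color labels. Multiply the z-scores by the first component's loadings and sum them, flipping the sign if necessary so that higher means keener approach.

Average by bird, color and session, then test housing × color and housing × color × session in a mixed ANOVA. Publish the three original measures too, and use them for overall response levels, which standardization removes.

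Support comes from a single rodent laboratory, so verify that each bird's score follows its clearest raw measure. Label a bird a nonlearner only when all measures agree.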